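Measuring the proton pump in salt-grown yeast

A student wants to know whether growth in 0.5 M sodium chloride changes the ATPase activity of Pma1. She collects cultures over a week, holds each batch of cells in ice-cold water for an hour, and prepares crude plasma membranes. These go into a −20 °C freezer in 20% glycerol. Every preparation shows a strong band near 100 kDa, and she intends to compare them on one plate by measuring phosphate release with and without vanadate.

Pma1 activity depends on how the cells and membranes were handled, which a gel band does not reveal. An hour without glucose removes roughly four fifths of it, and frozen storage takes about half of the rest or more, despite glycerol. The remainder can vanish into replicate scatter. Vanadate will still lower phosphate release, because it also inhibits oligomycin-sensitive ATPases such as ABC transporters, so the student could end up comparing nothing but background.

She should regrow the cultures, omit the hour in water, and assay each preparation on the day it is made. Each needs parallel wells containing no inhibitor, 400 µM vanadate or 40 µM oligomycin:

Pma1 activity = (total rate − vanadate rate) − (total rate − oligomycin rate).

This holds provided the strain carries no oligomycin-resistant transporter variant. Any corrected value within replicate scatter is reported as undetectable.

These approximate losses rest on limited evidence from crude membranes kept at −20 °C and assayed at pH 7.5. She can check her own storage loss by assaying one preparation before and after freezing.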